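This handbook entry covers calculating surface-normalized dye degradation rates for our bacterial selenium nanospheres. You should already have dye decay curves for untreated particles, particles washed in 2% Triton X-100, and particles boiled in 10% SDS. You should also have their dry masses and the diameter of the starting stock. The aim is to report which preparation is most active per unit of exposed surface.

Triton strips less of the lipid-rich cap than boiling SDS but can aggregate particles more, so starting diameter may misrepresent exposed surface.

1. Remeasure every preparation's size, because SDS also varies unexplainably, from no change to stepwise growth with cap loss, even within one strain.
2. Examine several electron microscopy fields, because clusters can hide surface.
3. Separately assay particle-bound lipid, protein and carbohydrate, because size cannot establish cap retention.
4. Compare with untreated controls, because results differ between laboratories.
5. Report aggregated samples' rates per mass, because their exposed area is uncertain.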